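Washing away background can also wash away the least firmly held part of a target. I've been reading how soil minerals, separated in a dense salt solution, lose organic carbon when rinsed, probably because particles disperse and organic matter dissolves. The answer is to dry them unwashed and account for the salt.

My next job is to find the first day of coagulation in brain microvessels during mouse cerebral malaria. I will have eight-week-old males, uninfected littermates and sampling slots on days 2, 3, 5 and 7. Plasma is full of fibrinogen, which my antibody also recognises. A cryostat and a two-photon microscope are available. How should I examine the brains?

I too have a background that begs to be rinsed out. Plasma is my salt, perfusion would be my rinse, and the vulnerable carbon corresponds to the earliest coagula, which in this model drift and dissolve. Heparin and a flush would probably remove them, and I'd date onset too late.

So I need to look without perfusing. Salt cancels out arithmetically, but plasma gives signal, so I must distinguish clots by brightness and shape. I'll omit heparin and inject 100 µL of fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours before imaging. Through thinned skull, I'll take stacks at four to six sites and record for 15–45 minutes, controls included. Against the dim plasma, I'll count bright moving coagula separately from fixed occlusions.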